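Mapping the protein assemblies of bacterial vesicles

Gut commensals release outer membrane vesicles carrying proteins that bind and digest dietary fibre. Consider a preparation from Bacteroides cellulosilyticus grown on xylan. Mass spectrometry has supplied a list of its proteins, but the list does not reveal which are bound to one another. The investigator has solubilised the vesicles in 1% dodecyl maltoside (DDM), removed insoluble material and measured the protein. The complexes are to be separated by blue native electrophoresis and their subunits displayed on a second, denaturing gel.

A transparent extract is not necessarily ready to load. Solubilised lipid survives centrifugation and is unlikely to be removed by desalting. It is thought to spread proteins along the native lane, erasing the vertical alignment by which subunits are matched. The remedy is to dilute the extract in detergent buffer and reconcentrate it before any dye is added.

The filter should be regenerated cellulose with a 100 kDa cutoff. This holds back complexes without greatly enriching DDM, whose micelles of roughly 70 kDa would be trapped by a finer membrane.

Set aside an unwashed portion and keep everything chilled. As a starting point, combine 150 µl of extract with 1.35 ml of native sample buffer containing 0.5% DDM. Return it to 150 µl by brief spins at about 3,000 × g, with gentle mixing between them. A second cycle in 0.1% DDM is optional. Determine the protein concentration afresh, and add Coomassie G-250 at the last moment to about one quarter of the detergent concentration. A 40 µl sample in nominally 0.5% DDM takes 1 µl of 5% dye.

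The benefit has been seen only qualitatively, in a single species, and the role of lipid remains an inference. A first experiment should therefore include equal protein loads after zero, one and two washes. The least treatment that yields compact, aligned spots is preferred, even if that is none. Examine the filtrate for lost small proteins, and regard new subcomplexes as a warning of dissociation. Native masses are estimates, since membrane proteins and soluble standards migrate differently.

Persistent smearing or a rare complex calls for a glycerol gradient containing detergent. Layer 3 ml of extract over 9 ml of equal 33%, 40%, 60% and 70% (w/v) steps. Centrifuge at 40,000 rpm in an SW40 Ti rotor for about 46 hours at 8 °C, collect 0.5 ml fractions, and analyse those containing the most target.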